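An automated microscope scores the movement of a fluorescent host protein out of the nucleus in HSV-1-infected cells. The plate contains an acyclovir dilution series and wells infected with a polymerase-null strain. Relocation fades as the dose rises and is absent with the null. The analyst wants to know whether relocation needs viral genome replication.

Viral RNA roughly equals templates × transcription per template × RNA lifetime. Both interventions reduce templates, so relocation driven by either replication or expression would fade. Separating them requires high output from unamplified templates, which an ICP4 mutant provides.

Image that mutant too. From parallel wells of every condition, spike equal total RNA before ribosomal depletion and sequence. With steady rRNA, viral reads / spike-in reads × 1,000,000 gives comparable abundance.

Independently confirmed relocation without genome amplification by qPCR excludes strict dependence. Absent relocation remains ambiguous wherever viral RNA falls below inducing levels.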